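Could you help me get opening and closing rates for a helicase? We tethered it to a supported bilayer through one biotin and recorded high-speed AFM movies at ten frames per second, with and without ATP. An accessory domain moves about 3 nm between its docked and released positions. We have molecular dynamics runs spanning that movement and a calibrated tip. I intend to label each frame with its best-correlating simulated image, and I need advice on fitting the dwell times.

Secure the labels first, because each false switch cuts a dwell short and inflates your rates. A tethered helicase shifts between scan lines. Correlation with static images then rewards matching the ragged outline over the small domain, even with a calibrated tip and restricted tilt.

1. Cluster your snapshots into states and render clean images from thousands of them, varying pose and tip shape.
2. Build each image's distorted partner line by line, with a fresh Gaussian offset from the initial pose each time. Start with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Add 0–0.3 nm white noise. Increase the jitter until it covers your movies' raggedness.
3. Train a vision transformer on at least a million min–max-scaled pairs, minimizing classification cross-entropy plus 100 × mean squared denoising error.
4. Classify background-zeroed, centered, cropped frames. Fit orientation afterward, using only the assigned state and denoised image.

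Experimental validation is thin, so test on distorted held-out trajectories and merge confused states. Then fit dwell times, remembering that switches within a frame are not modeled.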